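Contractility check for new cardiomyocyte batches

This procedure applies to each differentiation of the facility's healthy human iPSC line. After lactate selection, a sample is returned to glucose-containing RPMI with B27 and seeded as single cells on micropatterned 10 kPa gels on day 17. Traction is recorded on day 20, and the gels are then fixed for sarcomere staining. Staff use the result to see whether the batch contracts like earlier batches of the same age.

1. Confirm the endpoint before preparing medium. When single cells must last until day 30 or 40 on gels, continued lactate feeding is preferred, because cells given glucose again tend to lose force and die earlier. This sample is fixed on day 20, before that matters.
2. Use the normal glucose medium. It serves well for one early reading and keeps the batch comparable with previous records.
3. Add 5 µM Y-27632 and 5% KnockOut Serum Replacement at seeding to help the cells survive replating. Withdraw both after 24 hours so that they are absent during recording.
4. Stimulate at 1 Hz and accept only cells that keep time, since beat rate influences force.
5. Average the natural logarithms of the forces and exponentiate the result. This geometric mean suits their skewed distribution. Compare it with the facility's historical range.
6. Log the medium and age with the result. Evidence on feeding is sparse and inconsistent across laboratories, so check your own batch records to confirm that the assay gives stable readings.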